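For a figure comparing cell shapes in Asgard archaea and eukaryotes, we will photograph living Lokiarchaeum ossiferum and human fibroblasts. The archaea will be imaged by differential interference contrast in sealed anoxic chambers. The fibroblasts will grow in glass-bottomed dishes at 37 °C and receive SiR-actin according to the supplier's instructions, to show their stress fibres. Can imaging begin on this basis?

Seeing SiR-actin in a proposal spanning two domains of life made me check what it must recognise. A reagent developed against one form of a molecule can leave others undetected, which then look absent. Antithrombin, for example, binds only certain sulfated patterns in heparan sulfate, so cells can lose its staining while keeping most of the modification that it supposedly reports. Likewise, SiR-actin leaves Lokiarchaeum almost dark although actin is there, probably because that actin is so divergent.

For this to matter, though, the probe has to be used on the unfamiliar form. Your plan applies it only to human cells, whose stress fibres are among its best-established targets, and the archaeal outlines come from transmitted light. I recommend starting as written, with the supplier's staining conditions and ordinary far-red imaging for the fibroblasts.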